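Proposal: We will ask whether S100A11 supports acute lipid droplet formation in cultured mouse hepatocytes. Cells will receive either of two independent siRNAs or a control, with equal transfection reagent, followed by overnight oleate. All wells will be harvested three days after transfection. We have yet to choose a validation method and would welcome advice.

Review: Transfection lipid might affect droplets, but every group receives the same amount. A subtler risk in any knockdown is that a related protein declines under conditions that the validation never samples. In mouse liver, a month or more of S100A11 silencing can deplete S100A10 protein unnoticed by qPCR and confuse the lipid result. Labs' results there are mixed, so an animal study would need its own liver blots.

This experiment ends after three days in culture, conditions under which S100A10 protein stays intact, and its claim goes no further. Standard validation is therefore suitable. Confirm S100A11 loss by blot and RT-qPCR in parallel wells at harvest, check related genes by qPCR, and require both siRNAs to give the same droplet response.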